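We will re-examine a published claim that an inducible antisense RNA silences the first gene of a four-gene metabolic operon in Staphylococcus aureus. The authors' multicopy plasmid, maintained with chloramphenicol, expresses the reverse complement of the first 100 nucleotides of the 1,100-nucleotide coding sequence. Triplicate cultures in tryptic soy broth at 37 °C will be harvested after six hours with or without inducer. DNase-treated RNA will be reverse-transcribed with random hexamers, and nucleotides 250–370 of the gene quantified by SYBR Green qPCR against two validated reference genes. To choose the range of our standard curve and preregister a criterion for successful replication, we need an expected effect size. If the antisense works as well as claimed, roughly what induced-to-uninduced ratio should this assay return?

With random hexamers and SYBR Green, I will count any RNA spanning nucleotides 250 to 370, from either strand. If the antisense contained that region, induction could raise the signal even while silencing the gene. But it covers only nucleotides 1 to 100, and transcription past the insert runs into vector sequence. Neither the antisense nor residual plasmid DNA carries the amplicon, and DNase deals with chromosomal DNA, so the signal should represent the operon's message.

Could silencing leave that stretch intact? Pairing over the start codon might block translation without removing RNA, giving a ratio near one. A replication criterion has to separate a working antisense from a failed one, so I should look where its action is most direct. That is the paired region. Any loss farther along depends on an additional event, decay of the remaining message, which silencing does not require. Primers wholly inside the first 100 nucleotides would count the antisense, but one near nucleotide 20 and another near 180 would amplify only message that is continuous across the boundary.

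Whether the two positions really diverge is an empirical matter that I could not have predicted. A small amount of experimental work has found that they do so in staphylococci, where the straddling signal can drop severalfold or far more while downstream RNA stays near its uninduced level. Findings differ between laboratories, so I would keep both amplicons and compare them for this gene.

For 250 to 370, then, I would allow for a ratio near one despite effective silencing. I would preregister success on the straddling amplicon, as a ratio of 0.5 or less with a 95% confidence interval excluding one, and extend the standard curve to a thousandth of the uninduced level. A pure block on translation would escape both assays, so I would measure the enzyme if neither moved.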